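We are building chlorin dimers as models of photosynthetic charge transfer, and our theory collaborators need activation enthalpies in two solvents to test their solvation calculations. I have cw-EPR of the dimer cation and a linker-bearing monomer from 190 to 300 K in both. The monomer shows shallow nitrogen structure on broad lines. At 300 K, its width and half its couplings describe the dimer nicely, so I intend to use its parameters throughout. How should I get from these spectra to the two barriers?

Revise the line-shape model before making either Eyring plot. Your monomer's broad lines almost certainly include unresolved protons, whose contribution shrinks by up to √2 as hopping speeds up. Holding that contribution fixed can distort rates by different amounts at different temperatures, creating or concealing a solvent effect on the barrier.

Your 300 K fit offers no protection. Broadening from a finite rate can replace the width lost through proton averaging, so the agreement shows neither that protons are unimportant nor that exchange is in the fast limit.

Begin by comparing the monomer and dimer near-infrared bands in each solvent. Proceed if they support a localized charge, since this model does not describe coherent delocalization.

Fit the monomer's resolved couplings, then collect ¹H ENDOR of both compounds in frozen solution. Q-band Mims at 80 K is suitable. Matching spectra support using the monomer's couplings for the dimer.

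Test DFT couplings by simulating those spectra. Should DFT misplace spin onto the linker, fit the fraction on the core while preserving the distribution within each fragment. Recompute the tensors using distributed point dipoles, and supply contact terms separately, for instance by rescaling the DFT values.

Now put the largest isotropic proton couplings into the exchange simulation with nitrogen, coupling each nucleus only when its chlorin carries the spin. For every solvent and temperature, fit the monomer again with this model at negligible exchange. Use the resulting residual width, because your original width would include the protons a second time.

Hold those widths constant and optimize only k, with limits where the root-mean-square deviation grows by 5%. Drop temperatures where a comparably sized, fully delocalized dimer shows tumbling broadening. Then plot ln(k/T) against 1/T, whose slope is −ΔH‡/R.

Experience with this correction is limited, and the cancellation is inferred. Send your collaborators barriers fitted both with and without protons.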